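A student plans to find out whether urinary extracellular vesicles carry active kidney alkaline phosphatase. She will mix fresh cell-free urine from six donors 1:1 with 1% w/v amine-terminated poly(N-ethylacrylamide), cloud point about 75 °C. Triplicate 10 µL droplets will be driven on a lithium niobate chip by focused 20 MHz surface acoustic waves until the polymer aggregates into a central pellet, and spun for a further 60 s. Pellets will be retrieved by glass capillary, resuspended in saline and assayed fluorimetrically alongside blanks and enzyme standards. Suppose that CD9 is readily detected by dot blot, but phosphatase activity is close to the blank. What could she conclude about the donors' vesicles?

Consider what the enzyme experiences on a vesicle's outer surface. It starts in mild, diluted urine, and then the droplet absorbs acoustic energy and warms. The polymer only aggregates on reaching its cloud point, so the pellet itself signals that the vesicles have reached roughly 75 °C. Urinary salts may lower that by several degrees, but nowhere near body temperature. The enzyme then stays hot for another 60 seconds.

Kidney alkaline phosphatase is the heat-labile, tissue-nonspecific form. It loses activity over minutes at 56 °C and should last only seconds around 70 °C. Cooling in saline will not restore it. CD9 can remain detectable on heated or damaged membranes, so the blot shows that vesicle material was recovered, while unheated standards only show that the assay works.

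She therefore cannot conclude that the donors' vesicles lack active phosphatase, because the isolation most likely destroyed it. She should collect vesicles from the same urine by ultracentrifugation or size exclusion, or use poly(N-isopropylacrylamide), which aggregates near 32 °C, while keeping the measured droplet temperature below about 37 °C. Assaying gently isolated vesicles before and after the original chip treatment would confirm the loss.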